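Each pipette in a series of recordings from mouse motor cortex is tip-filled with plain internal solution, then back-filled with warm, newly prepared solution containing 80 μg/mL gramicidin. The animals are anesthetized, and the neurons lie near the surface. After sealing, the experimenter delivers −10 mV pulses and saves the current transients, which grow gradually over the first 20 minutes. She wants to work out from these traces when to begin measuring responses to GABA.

Most people would wait 30–60 minutes for the transients to plateau, and here that is right. Pores conduct in parallel, so N pores of conductance g give Rs ≈ Rpipette + 1/(Ng). When fresh, warm, concentrated gramicidin touches the membrane from the outset, N rises quickly, and waiting beyond 10 minutes reportedly rescues nothing. Her gramicidin must first diffuse through the plain solution in the tip, which delays that rise. She should wait as usual, compute Rs in MΩ as 10 divided by peak nA, and begin at a stable value below 100 MΩ.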